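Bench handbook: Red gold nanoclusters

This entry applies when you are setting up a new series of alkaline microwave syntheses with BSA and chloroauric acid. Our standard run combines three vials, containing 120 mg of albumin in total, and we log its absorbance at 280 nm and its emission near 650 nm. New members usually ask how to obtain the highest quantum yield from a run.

1. Select ≥98% BSA, because protein purity affects brightness most.
2. For additive-free runs, avoid the defatted grade. It looks cleaner, but bound fatty acids give slightly stronger emission.
3. For maximum yield, use ≥98% defatted BSA with 185 µL of palmitic acid (15 mg/mL in ethanol) per run. This supplies six molecules per albumin and gains about a quarter.
4. Dose beforehand or directly after synthesis, since both timings work.
5. Check each new lot against a same-age, ethanol-only control, because the benefit has had limited testing.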